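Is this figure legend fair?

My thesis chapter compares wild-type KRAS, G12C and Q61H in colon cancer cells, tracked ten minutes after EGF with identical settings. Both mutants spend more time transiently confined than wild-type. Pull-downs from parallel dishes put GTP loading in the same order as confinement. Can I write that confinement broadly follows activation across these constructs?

Yes, you can. That reading becomes unsafe when an inactive mutant such as S17N holds a slow activator like SOS1, producing heavy confinement with little GTP loading. Your panel contains only wild-type and oncogenic variants, and loading agrees with confinement, so the ordinary interpretation applies.

Plot confined time divided by tracked time beside the pull-down results, state the time after EGF, and keep your legend. The relationship varies between laboratories, so check that the agreement holds across your biological replicates.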